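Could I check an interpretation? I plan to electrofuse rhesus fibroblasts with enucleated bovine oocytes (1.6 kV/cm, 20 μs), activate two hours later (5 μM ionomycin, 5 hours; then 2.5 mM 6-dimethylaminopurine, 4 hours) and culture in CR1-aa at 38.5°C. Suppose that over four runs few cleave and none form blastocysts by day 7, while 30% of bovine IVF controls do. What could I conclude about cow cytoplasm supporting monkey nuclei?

Let me start with what the two groups share. A 30% blastocyst rate after IVF tells you that your oocytes and culture conditions are sound. But those eggs are never stained, enucleated, pulsed or chemically activated, so the reconstructed embryos differ from them in much more than the species of the nucleus.

Could the handling alone explain a complete failure? Ordinarily I would expect it only to reduce the yield, since bovine nuclear transfer routinely produces blastocysts, and your fusion pulse and 6-dimethylaminopurine step look conventional. The ionomycin is another matter. The usual exposure at 5 μM is about four to five minutes, and five hours is roughly sixty times that. A brief calcium rise activates an egg, whereas hours in ionophore should overload it with calcium, damage its mitochondria and leave it arrested or degenerating. I would expect eggs given a cow nucleus to fail too.

The timing of the failure points the same way. Early cleavage runs largely on maternal stores, and bovine eggs with foreign nuclei commonly divide several times. A species mismatch tends to appear around the 8- to 16-cell stage, when the embryonic genome has to take over. If few cleave at all, injury or failed activation is the better explanation, and four runs would simply repeat it.

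So check whether "5 hours" is a slip, and use five minutes. Then run parthenogenetically activated eggs to test the activation, and bovine fibroblast transfers to test the whole procedure, scoring development among successfully fused couplets. If the bovine clones form blastocysts while the rhesus ones cleave and then stall, you would have evidence of incompatibility under these conditions.

As written, you could conclude nothing about whether cow cytoplasm supports monkey nuclei, because the activation treatment would probably stop development by itself.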